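What else could give your identifying signal? In a colonisation experiment, it may be the mouse's own Staphylococcus aureus. Resident bacteria can match the inoculum at all seven genes used for routine typing, so an animal scores as colonised even when the introduced strain has vanished.

In human liver cytometry, it may be a T cell. Some display CD14, the protein used to recognise monocytes, and are removed from the analysis along with them. Both tests lump together populations that they were assumed to separate.

Apply this when preparing cells.

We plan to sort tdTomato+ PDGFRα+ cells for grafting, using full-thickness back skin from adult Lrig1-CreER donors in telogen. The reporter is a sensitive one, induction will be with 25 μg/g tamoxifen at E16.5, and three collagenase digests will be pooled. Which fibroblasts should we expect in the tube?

Only one signal distinguishes subtypes in this sort, so all its carriers travel together. Labelled deep cells would pass as upper dermal, just as residents pass as inoculum or T cells as monocytes, and their contribution to the graft would be misattributed.

Expect a mixture. Efficient E16.5 induction labels the upper compartments, but also abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the adipocyte layer.

1. Section a pilot litter and uninduced controls, since dose alone doesn't fix efficiency.
2. Score the red fraction of PDGFRα+ cells per compartment, separating out sheath.
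3. Add Sca1 to detect lower dermal cells, since adults no longer express Dlk1 protein there.
4. Record the graft as "Lrig1-traced fibroblasts", with the measured distribution attached.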